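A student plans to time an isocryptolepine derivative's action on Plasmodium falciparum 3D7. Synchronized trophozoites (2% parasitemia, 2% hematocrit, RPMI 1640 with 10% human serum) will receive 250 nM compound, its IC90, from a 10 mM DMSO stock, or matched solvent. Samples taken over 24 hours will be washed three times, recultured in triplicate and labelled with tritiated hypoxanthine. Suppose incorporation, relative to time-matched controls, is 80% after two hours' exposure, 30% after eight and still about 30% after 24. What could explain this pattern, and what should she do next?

I see most of the lasting damage occurring between two and eight hours, with little added afterwards. Could the solvent contribute? Diluting 10 mM to 250 nM is 40,000-fold, giving 0.0025% DMSO. Growth effects generally need a few tenths of a percent, roughly a hundred times more, and the controls are matched, so I can dismiss that.

I also wonder whether the compound runs out. Serum binding should settle quickly and would already be reflected in an IC90 measured in the same medium. Uptake into parasites could matter more for a weak base, but infected cells occupy only about 0.04% of this culture, so they would need to concentrate it a few thousandfold to remove half. That is possible, though I have no evidence for it here, and it is easy to check.

Then I consider what the parasites are doing meanwhile. Over 24 hours, trophozoites become schizonts and then new rings, so longer exposure does not mean more time at the same stage. Those that survive a sensitive window may be little affected afterwards. An IC90 also usually describes continuous exposure for 48 hours or more, whereas washout lets reversibly inhibited parasites recover. I therefore would not expect incorporation necessarily to reach 10%, or take 30% as evidence of resistance.

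My likeliest reading is that the compound acts within about eight hours on trophozoites and early schizonts, while a fraction passes that window or recovers after washing. She should next give tightly synchronized rings, trophozoites and schizonts equal eight-hour pulses at one, three and ten times the IC90, following smears and regrowth through the next cycle. I would include a 24-hour arm with fresh compound added by medium replacement at eight hours. Differences between stages would support a sensitive window, loss of the plateau at higher doses would indicate incomplete killing at 250 nM, and loss on replacement would point to depletion or instability.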